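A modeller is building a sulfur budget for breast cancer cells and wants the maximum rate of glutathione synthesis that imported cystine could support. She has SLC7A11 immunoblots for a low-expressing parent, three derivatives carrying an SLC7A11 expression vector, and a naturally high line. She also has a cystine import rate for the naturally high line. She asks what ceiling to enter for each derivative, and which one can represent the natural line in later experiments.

Each cystine supplies two cysteines, and each glutathione needs one. The ceiling is therefore 2U, where U is molar cystine uptake, and any proportional error in U passes straight into it.

Now consider what produces the data. The normalised band, B, reflects all cellular SLC7A11. Only a fraction, f, is working at the surface. Under fixed conditions, uptake per milligram of cell protein is roughly U = k × f × B, where k describes transport by the working molecules. If k is similar between lines:

U(derivative) / U(natural) = [f(derivative) / f(natural)] × [B(derivative) / B(natural)].

Scaling the known rate by band intensity assumes that the first bracket equals one. However, surface delivery needs SLC3A2, and vector-derived SLC7A11 probably competes with other transporters for it. Expect a value below one, even at moderate expression. Band scaling then inflates the ceiling, and equal transport requires a larger B.

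Because the blot cannot supply f, the procedure follows.

1. Assay all five lines together without stress, since peroxide and glutamate depletion shift transport. Use 5 µM cystine with 0.04 µCi of [14C]cystine per well in 12-well plates. Verify linearity over time and specificity with a knockout or erastin.
2. Compute fold uptake as blank-corrected counts per cell over the parental equivalent.
3. Choose and name the representative by this number, making stronger expressers if none reaches the natural line.
4. Convert counts to moles using the specific activity and calculate 2U per unit time. Remeasure at the culture medium's cystine concentration for the model's absolute rates.
5. Compare U/B between lines to estimate the first bracket.
6. Confirm that the representative responds to peroxide as the natural line does.

The bracket has no established value. Support comes from a few lines with C-terminal tags, and partner competition remains a hypothesis, testable by surface labelling and SLC3A2 co-expression.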